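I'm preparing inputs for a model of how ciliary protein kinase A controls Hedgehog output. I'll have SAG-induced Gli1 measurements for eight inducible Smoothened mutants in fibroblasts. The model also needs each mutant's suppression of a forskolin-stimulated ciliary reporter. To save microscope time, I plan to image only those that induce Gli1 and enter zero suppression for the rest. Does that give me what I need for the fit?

No, you need to image all eight. A mutant that fails to induce Gli1 can still suppress that reporter, as W622A/R632A/R633A does in SAG-treated fibroblasts. Entering zeros would force into your fit the very relationship you want to estimate.

Results vary from lab to lab, so measure both readouts in your lines, with and without SAG, beside null and wild-type cells, and check that ciliary Smoothened levels match. Once wild type separates from null, fit the measured suppression and Gli1 values as separate quantities, keeping any mutants for which they disagree.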